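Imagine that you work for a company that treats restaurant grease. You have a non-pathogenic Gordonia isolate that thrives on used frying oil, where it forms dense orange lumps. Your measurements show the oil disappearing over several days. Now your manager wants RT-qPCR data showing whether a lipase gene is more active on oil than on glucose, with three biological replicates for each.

How would you open these cells? Most of you, remembering the mycolic acids, will reach for steel beads. Expect empty tubes or smeared RNA, and shaking harder won't rescue you. What works almost every time is lysozyme, provided you use a great deal and let it act.

Start with roughly 10 mg of wet cells and take off all the liquid. Because frying oil has made those dense lumps, wash with 500 µL of 0.1% Tween 80, then with 500 µL of 0.5% sodium chloride.

Now here is the step to underline. Suspend the cells in 100 µL of lysozyme at forty milligrams per millilitre, and leave them at 37 °C for a full hour. Two milligrams per millilitre for fifteen minutes can leave you with nothing. Leave out SDS, which buys you no advantage.

Next, add the lysis buffer from a silica column kit and follow the manufacturer's directions. Please don't swap in TRIzol, because you are unlikely to get intact RNA that way. DNA carryover can be heavy, so use DNase and run controls lacking reverse transcriptase.

What should you see? Expect a hundred to several hundred nanograms per microlitre in 50 µL, with A260/280 above 1.8 and A260/230 at least 2.0. On a gel, the 23S band should be about one and a half times as bright as the 16S. A smear, or a ratio of one or less, suggests degradation.

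Try this on both substrates first, since the method rests on one laboratory's experience with one kit. If about nine preparations in ten work, grow one spare culture per triplicate. If it is nearer eight, grow two.

Finally, we don't know how much transcripts change during that warm hour. Before you believe a small or fleeting lipase response, check it against cells stabilized at harvest.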